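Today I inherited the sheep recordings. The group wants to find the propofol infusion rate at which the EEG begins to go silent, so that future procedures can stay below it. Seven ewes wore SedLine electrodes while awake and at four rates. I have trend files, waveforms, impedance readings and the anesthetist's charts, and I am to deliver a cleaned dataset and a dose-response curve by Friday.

Cortical silence and a spoiled signal can receive the same artifact flag. SedLine sometimes gives it to deeply suppressed dogs that are not moving, so automatic cleaning could discard exactly what I am looking for and make a high rate seem acceptable.

Could I use the flags to locate silence instead? No, because profound suppression can come with hardly any. In dogs, average artifact at maximal suppression tends to sit below waking levels with propofol and isoflurane, though well above with sevoflurane. That contrast is unexplained and thinly supported, and sheep may differ.

So I will read each ewe's waveform alongside her suppression ratio and muscle activity. Flagged stretches that are nearly flat, with quiet muscles and sound impedance, stay in, and I will look up their dose and pressure. Active muscles suggest movement, while bad impedance suggests an electrode problem.

Then I will compute 100 × suppressed time / total time per ewe and rate, check the monitor against it, and draw the curve with and without exclusions, listing losses at each rate.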